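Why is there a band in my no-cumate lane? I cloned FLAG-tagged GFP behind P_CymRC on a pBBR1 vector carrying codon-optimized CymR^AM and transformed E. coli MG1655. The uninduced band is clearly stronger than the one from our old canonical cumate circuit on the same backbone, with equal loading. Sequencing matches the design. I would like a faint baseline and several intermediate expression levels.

Best answer: Bands like this arise because CymR^AM carries S110G and A171V, which weaken repression on pBBR1, even in E. coli. They also make the circuit respond to less cumate, narrowing your titration range. Restore both Ser110 and Ala171, keeping P_CymRC and the codon-optimized gene. Expect that combination to be tighter than either of your plasmids. The size of the gain is not established and may depend on copy number, so blot all three uninduced, then titrate from a few micromolar to about 200 µM alongside a solvent-only control.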